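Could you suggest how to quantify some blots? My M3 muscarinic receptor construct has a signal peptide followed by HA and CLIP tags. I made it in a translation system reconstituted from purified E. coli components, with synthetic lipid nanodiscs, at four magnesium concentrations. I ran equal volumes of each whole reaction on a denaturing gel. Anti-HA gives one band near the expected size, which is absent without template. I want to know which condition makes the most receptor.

Your anti-HA blot is suitable for this comparison. That arrangement of tags calls for care when the receptor passes through a cell's secretory pathway, because anti-HA can miss the mature, N-glycosylated form and report only the immature one. Your reactions contain no endoplasmic reticulum, Golgi or glycosylation machinery, so that mature form cannot arise. Go ahead with ordinary densitometry.

1. Run a twofold dilution series of the strongest sample beside the four reactions, and choose an exposure at which all four fall within the linear range.
2. Measure each band with a box of the same size, and subtract the local background.
3. Calculate relative yield as the band signal divided by the signal from a chosen reference condition on the same blot. Because you loaded equal volumes, this compares yield per volume of reaction.
4. Repeat with independently assembled reactions, and choose the magnesium concentration that consistently gives the most.

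The result tells you how much receptor protein was made. If you also need to know how much can bind ligand, follow up with radioligand binding.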